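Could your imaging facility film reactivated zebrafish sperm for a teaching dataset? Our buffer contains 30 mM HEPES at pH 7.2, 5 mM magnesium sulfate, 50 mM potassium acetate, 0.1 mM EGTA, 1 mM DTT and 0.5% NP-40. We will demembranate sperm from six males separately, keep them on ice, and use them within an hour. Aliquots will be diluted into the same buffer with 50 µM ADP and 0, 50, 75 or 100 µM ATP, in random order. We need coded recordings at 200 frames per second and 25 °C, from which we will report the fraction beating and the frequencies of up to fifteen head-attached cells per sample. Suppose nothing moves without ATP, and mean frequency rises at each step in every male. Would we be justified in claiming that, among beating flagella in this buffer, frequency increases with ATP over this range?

At 200 frames per second, we can resolve beat frequencies below 100 Hz. Reactivated fish sperm at these modest ATP concentrations should beat at a few tens of hertz at most, giving us several frames per cycle. Aliasing is therefore very unlikely to scramble the order of your means, and holding 25 °C keeps temperature from doing so.

On the chemical side, 5 mM magnesium is in large excess over the nucleotides, so adding ATP raises the MgATP that dynein uses while barely changing free magnesium. The HEPES should easily hold the pH. ADP can influence dynein, and adenylate kinase can convert it into ATP, but every sample receives the same amount. The motionless samples without ATP show that neither this route nor surviving intact sperm produce beating on their own. Some ATP will be consumed on the slide, which could matter for estimating a kinetic constant but would hardly manufacture an orderly rise. Deterioration during the hour on ice is also a poor explanation, because you randomize the order.

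Which cells end up being measured? Higher ATP may recruit flagella that were still at lower concentrations, so the groups of beating cells need not be identical. That would limit a statement about how any single flagellum speeds up. Your claim concerns those that are beating, however, and you report their fraction alongside it. Head attachment can alter the beat, but it is a stated part of the method at every concentration, and coding keeps expectations from guiding the choice of cells. The six males are your independent replicates, and a rise at both steps, from 50 to 75 and from 75 to 100 µM, in all six would be very hard to attribute to chance.

We can film this as proposed. If the recordings come out as you describe, I would have little doubt that frequency among beating flagella increases between 50 and 100 µM ATP in this buffer.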